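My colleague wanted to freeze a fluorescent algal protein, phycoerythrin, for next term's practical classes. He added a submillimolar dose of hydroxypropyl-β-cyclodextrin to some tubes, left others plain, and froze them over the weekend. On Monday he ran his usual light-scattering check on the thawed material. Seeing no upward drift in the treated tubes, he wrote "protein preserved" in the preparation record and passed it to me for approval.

I cannot approve that wording yet. The check supports only the claim that scattering did not increase on Monday. Most of the protein could have become insoluble over the weekend, with the cyclodextrin merely keeping the resulting particles from enlarging. Those particles would dominate the signal and hold it steady. A radius near a micron in his first reading would point that way.

The small dose does not prove failure either. Such amounts reduce damage to certain proteins, but the evidence is too sparse to predict this one.

The essential addition is a recovery measurement. He should freeze a series running from well under 1 mM cyclodextrin to around 100 mM, then thaw and centrifuge it, preferably in an ultracentrifuge. Supernatant protein absorbance, A, and never-frozen absorbance, A₀, give the fraction lost as 1 − A/A₀. He should adopt the dose at which that vanishes, or try another additive if none does. Before the classes, he should also check folding and fluorescence, since soluble protein can still be altered.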